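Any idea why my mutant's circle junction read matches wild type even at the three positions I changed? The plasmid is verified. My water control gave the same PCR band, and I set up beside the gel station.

You're most likely sequencing wild-type PCR product carried over from an earlier experiment. The band in your water control shows contamination, and the gel station is a likely source because amplified DNA gets opened and pipetted there. This read doesn't yet tell you anything about your mutant, including whether it circularizes.

1. Move your setup to a clean area, ideally another room. Wipe it with fresh 10% bleach, leave that for ten minutes, then rinse with water. Ethanol won't destroy DNA. Use filter tips, fresh gloves, and pipettes and racks that have never handled PCR products.
2. Replace the water, primer dilutions, polymerase mix and any RT reagents opened at that bench. Reorder the primers if their stocks were opened there too.
3. Run three or four water controls at your usual cycle number before spending more sample. If they're blank, carry on.
4. Make fresh cDNA from an untouched RNA aliquot, or prepare new RNA. Amplify for about 25 to 30 cycles with water and no-RT controls, handling wild type last. A band in the no-RT control with clean water points to DNA in the RNA or RT reagents.
5. Sequence the mutant product in both directions once the controls are clean, and inspect the traces for mixed peaks at your three positions.

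If the water band persists, design new divergent primers with at least one binding outside the old amplicon, so the carryover can't amplify. This is often the quickest cure, so I'd order them now. Using dUTP with uracil-DNA glycosylase helps prevent a recurrence, though it won't remove your existing contamination.

Should you still get wild type with clean controls, check for a swapped template or RNA tube. If you're expressing the construct in cells that make the same circle, you may also be reading the endogenous version, which an untransfected sample will reveal.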